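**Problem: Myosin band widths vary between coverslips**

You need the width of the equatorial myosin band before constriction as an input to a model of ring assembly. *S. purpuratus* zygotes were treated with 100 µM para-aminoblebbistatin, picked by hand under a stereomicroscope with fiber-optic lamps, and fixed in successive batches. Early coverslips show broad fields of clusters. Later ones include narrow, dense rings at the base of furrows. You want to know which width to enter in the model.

**Likely cause:** The picking light may have restarted cytokinesis. Despite the inhibitor's reputation for photostability, strong white fiber-optic illumination can reverse its effect in 5–7 minutes while embryos are still bathed in it. They furrow promptly, and some may divide completely. Averaging all coverslips would mix arrested bands with contracting rings and underestimate the starting width.

**Remedy:** Obtain the width from a new preparation protected from light until fixation. Simply dropping deeply furrowed cells could leave in those that had just begun to recover.

1. Prepare 100 µM inhibitor in calcium-free seawater, vortexing hard as the stock goes in.
2. Begin treatment roughly an hour ahead of first cleavage, in a dark incubator at 10–15°C.
3. Choose fixation times by watching solvent-treated siblings. Omit the hand picking.
4. If you must inspect the treated culture, view a disposable 200–300 µL aliquot briefly with the transmitted light turned low. Mild flattening or a shallow waist 20–30 minutes after control cleavage is compatible with arrest.
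5. Fix unexposed embryos in a dim room. Use a consistent time, since nuclear cycles keep advancing.
6. Stain and measure the broad bands of myosin clusters. Use these widths in the model, labeled as coming from inhibited cells.

**Confirmation:** Your later coverslips also held older embryos, so separate age from exposure. After controls cleave, photograph two small treated aliquots in dim light. Cover one and put the other under full lamp power for 5–7 minutes, checking that their temperatures stay matched. Record furrowing and complete division separately, then fix both together. Concentrated actin and myosin in furrows of only the lit aliquot points to the lamps.

**Caution:** This effect is known only qualitatively, in one species. Drug inactivation is an inference, and warming may play a part. No safe light dose is established, so test a range of viewing times on your own stand.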